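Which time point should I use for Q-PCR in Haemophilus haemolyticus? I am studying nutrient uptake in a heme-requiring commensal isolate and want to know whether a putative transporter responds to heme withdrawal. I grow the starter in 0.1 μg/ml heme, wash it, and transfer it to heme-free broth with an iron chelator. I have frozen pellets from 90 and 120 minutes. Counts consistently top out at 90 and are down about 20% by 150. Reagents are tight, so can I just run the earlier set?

I would not trust either set yet. In its relative H. influenzae, sensitive strains can grow normally without heme for a while and yet give RNA too erratic for Q-PCR at the top of the curve. Their reserves probably dwindle before plating reveals it. Your repeatable dip therefore raises a question about the 90-minute pellets too.

Spend your effort on the starter. Grow it at several heme concentrations, including 0.1 and 2 μg/ml, then wash and deplete as before. Plate every 30 minutes until well past your last harvest, say to 180 minutes. Plates are cheap, so use them to narrow the choices. Next, compare total RNA and target transcript yields among independent cultures at each harvest, including the first. Check that a known heme-responsive gene rises on withdrawal and falls on refeeding. Keep the lowest concentration that passes these checks with no loss of viability, and measure your transporter under those conditions.

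About 2 μg/ml is a starting point for sensitive H. influenzae. I cannot say that the dose or the problem carries over to your species, but this titration will tell you.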